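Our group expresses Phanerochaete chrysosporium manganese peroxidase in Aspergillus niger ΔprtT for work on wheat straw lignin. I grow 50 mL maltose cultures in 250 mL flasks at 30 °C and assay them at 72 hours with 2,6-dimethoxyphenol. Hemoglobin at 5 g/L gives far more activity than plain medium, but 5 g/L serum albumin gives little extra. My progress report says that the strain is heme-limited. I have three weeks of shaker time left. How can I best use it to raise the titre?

Hold back that sentence in your report until you have tried soy and milk. Albumin is a weak enhancer in this system, so its failure says little about heme. Soy protein and skim milk are heme-free, yet they can raise activity as much as hemoglobin does, even with prtT gone.

In the first week, settle that question.

1. Prepare soy protein and skim milk at 50 g/L and autoclave for 15 minutes. Filter your hemoglobin, or you may halve your benchmark. Make hemin fresh so that it gets a fair test.
2. Set up replicate flasks of plain medium, 5 g/L soy, 7.5 g/L milk, hemoglobin, hemin, and soy with hemin, all containing 5 g/L casamino acids. Add lower and higher doses, including ones matched to hemoglobin by protein content.
3. Assay at 24, 48, 72 and 96 hours against the appropriate blanks. A single reading can miss an early peak in plain medium.
4. For each matched time and dose, calculate (soy or milk − plain)/(hemoglobin − plain). If this reaches about one, report that the strain's own heme supports that titre. Hemin may well do nothing, and heme supply deserves priority only if it helps alone or on top of soy.

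In the second week, take the best supplement and explore conditions near 25 °C, starting pH 4.5 and 200 rpm. Your present temperature could be costing about half the activity.

In the third week, if protein has worked, incubate enzyme in cell-free spent medium alone, with protein, and with protease inhibitors, and follow its decay. This tests the unproven idea that the supplement occupies residual proteases. Later strain work should address proteolysis and secretion, perhaps through vsm1 disruption, with the supplement retained.

Not every laboratory sees this pattern, so rely on your own first-week comparison. If your lignin work needs pure enzyme, allow for extra cleanup, and avoid both supplements if it requires defined medium.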